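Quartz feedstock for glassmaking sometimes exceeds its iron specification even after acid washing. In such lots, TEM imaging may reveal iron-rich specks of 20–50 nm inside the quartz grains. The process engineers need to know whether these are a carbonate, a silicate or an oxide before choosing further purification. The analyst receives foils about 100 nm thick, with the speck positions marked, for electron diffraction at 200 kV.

The essential operation is to destroy the quartz's crystallinity locally before collecting data. A speck occupies only around one percent of the sampled volume, and even a nanobeam passes through its host. Subtracting quartz reflections fails because double diffraction also puts spots at sums and differences of the two minerals' reciprocal lattice vectors.

1. Calibrate away from the targets on the 4.26 and 3.34 Å quartz reflections, and capture any textures. Treated areas cannot be restored.
2. If valence is requested, measure it now with a defocused probe. Chemistry can change even when diffraction survives.
3. Run steps 4–7 on a sacrificial speck. Greenalite and siderite outlast quartz in chert, but no dose limits are established, and other phases may differ. If speck and host fade together, use low-dose nanobeam diffraction on specks extending through the foil.
4. Store an initial pattern and its tilt, so that damage can be recognized.
5. Expose the speck and all quartz in the selected area at routine imaging intensity, viewing diffraction at intervals. Condense slowly if nothing changes, but avoid a fully focused probe, which can damage the inclusion.
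6. Stop once sharp inclusion spots remain and the quartz gives just a diffuse band near 4 Å. Its double diffraction is now gone too. Write down flux times duration to guide later exposures.
7. Retake the pattern at the stored tilt. Inclusion spots should be unmoved. Newcomers, such as magnetite's 2.97 and 2.53 Å, point to decomposition.
8. Tilt and collect final patterns, using a nanobeam for crowded specks. Treat any fresh quartz that rotates in, and blank the beam during pauses to spare the target.
9. Set plates edge-on, with camera length and beamstop chosen to separate spots 0.43 nm⁻¹ apart, or the superlattice will be missed.
10. Index angles and spacings for several specks. Greenalite needs both its roughly 23 Å superlattice and its 7.2 Å basal repeat, which other sheet silicates share. Siderite shows 3.59, 2.79, 2.35 and 1.73 Å. Compare anything else with reference data.
11. Check the elements by X-ray spectroscopy. Quote silicon ratios only for specks spanning the foil, since amorphized quartz still emits silicon and oxygen X-rays.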